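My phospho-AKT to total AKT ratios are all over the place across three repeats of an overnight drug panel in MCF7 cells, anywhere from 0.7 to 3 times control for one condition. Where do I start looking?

Start with the raw pAKT and total AKT values separately, especially in the controls. Basal pAKT in MCF7 can be modest, and dividing by a faint, variable control makes every fold change swing. Then rerun all three repeats on one gel. If they now agree, the blotting is responsible; if not, look at culture and harvest.

My suspects, in order, are:

1. The cells were in different states. Confluence, serum and feeding all shift pAKT. Use one serum lot, seed to reach about 70% confluence at harvest, and dose at a fixed time with matched DMSO.
2. Harvesting varied. Work one plate at a time on ice, rinse with cold PBS, and lyse immediately with fresh phosphatase inhibitors.
3. The signals were outside the linear range. Check a twofold lysate dilution series, block in 5% BSA, and avoid stripping.
4. The drug response is changing overnight. Feedback can restore pAKT after PI3K inhibition or raise it after mTORC1 inhibition. Long exposure to an ATP-competitive AKT inhibitor can also lower total AKT and inflate the ratio, so check each band against actin or a total protein stain. Use fresh aliquots and compare 2, 6 and 24 hours.

Next time, include duplicate vehicle wells and a shared reference lysate on every gel, such as cells given 100 nM insulin for 10 minutes. If pAKT stays noisy, read pPRAS40 T246, particularly for ATP-competitive AKT inhibitors, which usually raise pAKT while blocking the kinase.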